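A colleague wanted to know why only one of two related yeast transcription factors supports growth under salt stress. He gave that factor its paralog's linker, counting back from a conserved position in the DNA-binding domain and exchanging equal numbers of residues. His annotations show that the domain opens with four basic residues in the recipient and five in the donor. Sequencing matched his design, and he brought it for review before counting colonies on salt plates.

The construct needs rebuilding. Counting backward treated only four of the donor's five basic residues as part of the domain, so the first traveled with the linker. His chimera now has a new linker and a longer basic cluster, and poor growth could come from either.

He should treat each cluster as one block, line up both edges, and put a one-residue gap within the recipient's. The transferred piece should run from just past the upstream domain's last structurally equivalent residue to just ahead of the donor's block. All four recipient residues then follow, even though the product is shorter. Reading through both seams should confirm that nothing extends the original cluster.

The existing plasmid remains useful as a comparison. He should plate both chimeras beside wild type, with expression matched, and call only their common defect a linker effect. A neutral residue at the extra position would help distinguish charge from spacing.

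This concern rests on narrow evidence from mouse Oct4. In yeast it is a precaution, and his plates will show whether it mattered.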